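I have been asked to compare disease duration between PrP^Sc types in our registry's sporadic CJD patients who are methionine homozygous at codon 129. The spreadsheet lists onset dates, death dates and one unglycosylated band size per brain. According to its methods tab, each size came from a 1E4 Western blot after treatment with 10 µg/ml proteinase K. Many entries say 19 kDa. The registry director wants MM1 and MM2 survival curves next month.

The curves depend on the group labels, and these blots cannot supply them. After such light digestion, 1E4 can show 19 kDa in type 1 brain or in brain with largely protease-sensitive abnormal PrP. I could put MM1 patients on the MM2 curve and blur a real difference. Too little is known about how often this happens to correct it statistically.

I will mark every type as undetermined and request new blots. Equal aliquots of each brain need an hour at 37 °C with 0, 5, 10, 25, 50 and 100 µg/ml enzyme, then detection with 1E4 and 3F4 in parallel. A dose counts only if identically treated type 1 reads 21 kDa, type 2 reads 19 kDa and non-CJD tissue is blank, probably from 50 µg/ml upward.

Patients whose band settles at 21 kDa enter MM1. Those retaining 19 kDa with both antibodies enter MM2. I will keep anyone retaining both bands separate as a possible mixture, and refer cases with vanishing signal for further investigation. Patients with no remaining tissue stay untyped.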